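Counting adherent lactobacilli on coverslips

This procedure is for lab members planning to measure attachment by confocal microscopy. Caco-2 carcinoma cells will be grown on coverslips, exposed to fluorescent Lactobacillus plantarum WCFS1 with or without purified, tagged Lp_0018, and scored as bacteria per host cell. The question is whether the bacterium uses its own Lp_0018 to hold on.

1. Prepare the substrate-binding domain of Lp_0018, without the N-terminal region, as your competitor. This choice outweighs every imaging setting. Full-length protein binds bacteria and carcinoma cells at once, and these bridges increase adhesion with dose, by around ten to thirty times at 10 µg/ml. A microscope counts bridged bacteria like any others. The isolated domain does not bind bacteria and produces no such increase.

2. Verify your preparations. Stain for the tag after incubating each protein with intact bacteria alone and with Caco-2 cells alone. The fragment must retain host binding, which likely involves heparan sulfate, and show no bacterial binding. Treat a dim bacterial signal seriously, because weak binding is enough for a related protein to double adhesion.

3. Redesign a fragment that fails either test, since it cannot serve as a clean competitor. A structure prediction might guide the new endpoints.

4. View bacteria mixed with each protein on a plain slide, and record any aggregates. Clumping could exaggerate the counts.

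5. Assign coverslips to fragment, full-length protein and bovine serum albumin, each at 10 µg/ml. Albumin controls for adding protein, while the full-length arm displays the enhancement that the cut should remove.

6. Add the proteins with bacteria at an OD600 of about 0.5, and leave for one hour. Rinse three times with phosphate-buffered saline to clear unattached bacteria.

7. Image randomly chosen fields to avoid selecting crowded ones, and express bacteria per cell relative to albumin. Expect the fragment to lower counts by about a quarter to two thirds on most carcinoma lines. Inhibition is sometimes absent on a particular line.

8. Choose the follow-up from the fragment arm. With unchanged counts, increase the dose or change the line before rejecting Lp_0018. With lower counts, the fragment is presumably filling the native protein's sites. Other adhesins may share them, so proceed to a deletion mutant and its complemented strain.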